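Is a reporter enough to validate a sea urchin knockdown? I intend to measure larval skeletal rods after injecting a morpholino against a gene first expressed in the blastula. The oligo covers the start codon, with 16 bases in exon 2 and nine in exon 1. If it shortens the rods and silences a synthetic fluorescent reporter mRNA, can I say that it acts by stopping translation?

Not yet, because your reporter never undergoes splicing. The real pre-mRNA offers your oligo 16 consecutive bases beside a splice site. In Xenopus laevis, a junction-spanning morpholino can cause intron retention with only about 12 paired. That evidence is limited, sets no cut-off, and does not establish what happens in urchins or at junctions covering a start codon, so test yours.

Confirm the junction in genomic sequence. Using your rod-assay dose, run RT-PCR across intron 1, adding an intronic primer if it is long. If exon 2 is internal, amplify from its flanking exons to detect skipping. Treat the RNA with DNase, include a tube without reverse transcriptase, and compare with control-injected siblings, since DNA and ordinary precursor both resemble retention. Sequence whatever is enriched, and quantify normal message against a reference transcript. Also try a non-overlapping oligo and examine paralogue splicing.

An enriched abnormal product means you have a splice blocker that may also stop translation. A drop in normal message alone is ambiguous. Favour the translational reading only if the RNA is unchanged and the specificity controls pass.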